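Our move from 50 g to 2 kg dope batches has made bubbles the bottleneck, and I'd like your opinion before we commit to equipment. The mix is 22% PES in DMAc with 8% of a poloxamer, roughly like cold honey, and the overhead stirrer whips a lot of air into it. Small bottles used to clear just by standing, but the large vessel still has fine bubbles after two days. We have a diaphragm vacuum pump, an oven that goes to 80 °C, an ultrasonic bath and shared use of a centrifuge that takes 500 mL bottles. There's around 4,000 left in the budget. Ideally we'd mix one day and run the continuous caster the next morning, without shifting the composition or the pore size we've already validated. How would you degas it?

I'd use gentle warmth and modest vacuum in a wide, vacuum-rated vessel, since depth is what slows the bubbles.

- Keep the impeller submerged and slow enough to avoid a vortex.
- Warm the sealed dope to about 40 °C, first checking that a sample stays clear, as poloxamer dopes can cloud on heating.
- With threefold headspace, lower the pressure gradually to 100 to 200 mbar absolute, using a trap and DMAc-compatible pump vented to extraction.
- After an hour, isolate the vessel and leave it overnight to reach casting temperature.

Confirm mass loss, viscosity and rejection on the first batch. Spend the money on a vacuum/pressure tank with a bottom outlet feeding the caster. Meanwhile, centrifuge sealed polypropylene bottles at 2,000 g for 20 minutes. Ultrasound penetrates this volume poorly.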